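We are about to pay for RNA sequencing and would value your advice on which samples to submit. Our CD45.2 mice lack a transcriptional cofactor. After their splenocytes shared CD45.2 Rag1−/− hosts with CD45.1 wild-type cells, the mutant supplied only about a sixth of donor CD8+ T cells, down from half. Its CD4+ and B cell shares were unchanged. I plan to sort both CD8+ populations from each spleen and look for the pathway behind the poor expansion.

A final donor share reflects the starting mixture, the mutation and the congenic background together. Background alone can leave CD45.2 CD8+ cells at a half to a tenth of their CD45.1 competitors in such hosts, without disturbing CD4+ or B cells. Your fivefold gap fits that range, and your proposed sequencing would likewise mix strain differences with cofactor effects.

Hold the submission and establish the phenotype first. Run mutant and wild-type littermate CD45.2 donors side by side, each against one shared CD45.1 pool, under identical host, sex, dose and harvest conditions. Score every recipient as log2[(final CD45.2/CD45.1)/(initial CD45.2/CD45.1)] within CD8+ cells. Then estimate the mutant minus littermate difference and its confidence interval, blocking by experiment. The bias has little independent confirmation, so let the littermates tell you its size.

If mutants do worse, sequence the CD45.2 CD8+ cells from the two groups, so that the samples share a marker. Add cell counts and assays of division and death, since a falling share does not establish poor expansion.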